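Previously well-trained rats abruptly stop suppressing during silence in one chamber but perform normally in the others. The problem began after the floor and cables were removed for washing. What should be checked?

The likeliest fault is that the shock is no longer reaching that floor, because a grid cable is loose, misplaced or damaged. Rats can learn that one chamber is safe while still suppressing elsewhere. Stop running animals in it until it has been tested.

With the power off, compare its wiring with a working chamber. Check that the floor is the right way round and fully seated, that the connector is on the correct output, and that no pins are bent or corroded. Look for trapped water, detergent residue or contact with the waste tray, any of which can divert current. Rinse off residue and dry everything thoroughly.

Then run the real program with the chamber empty and measure current at the bars, using the manufacturer's tester or an appropriate dummy load. Test every bar, since a partial connection leaves safe places to stand. An indicator light on the shocker does not prove delivery. If the reading is wrong, swap in a good cable and then a good floor, one at a time, to find the failed part.

If the shock is normal, or the rats failed on their very first silent trial, check the audio next. Extinction takes some experience, so immediate failure suggests that the silence is no longer silent. A swapped speaker lead may be playing another chamber's schedule, and a disturbed ground can introduce hum. Record inside the box during programmed silence, including ultrasound, with the other chambers running. Also trigger the lever or lick sensor by hand and confirm that it registers on the right channel, and that an empty box records nothing. Crossed inputs or a wet lick circuit can mimic lost suppression.

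After the repair, confirm recovery with a few trained controls, giving brief reinforced refresher sessions if needed. Exclude that chamber's sessions since the wash, and check whether those rats have weakened elsewhere. Label both ends of each cable and make a grid test part of reassembly.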